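The same marker in the same place ought to mean the same cell, or so a student of fly embryos would think. But where the abdomen has the Eagle-positive stem cell NB3-3, the thorax has a different Eagle-positive cell, absent from the classical list. Staining for Msh distinguishes them.

Mouse geneticists may similarly treat 12-kb Crx-Cre as deleting genes only in photoreceptors. It reaches pigment epithelium and brain too, probably causing defects that get assigned to photoreceptors. Both identifiers cover more than advertised, and independent evidence is needed to see it.

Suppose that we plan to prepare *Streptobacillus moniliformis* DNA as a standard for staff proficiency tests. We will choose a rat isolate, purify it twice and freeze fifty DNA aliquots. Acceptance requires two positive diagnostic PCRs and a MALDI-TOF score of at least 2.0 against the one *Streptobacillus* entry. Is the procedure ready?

Acceptance rests on traits that unlisted neighbours may share. Peaks and primer sites stand in for Eagle and the driver, and a sister species for the unsuspected cells. Our standard could end up rewarding wrong answers.

A relative at about 89% genome identity can meet all these criteria even when distant species fail, so they establish only the genus. Because laboratories' results conflict, check the candidate first.

1. Label it "*Streptobacillus* sp."
2. Sequence nearly all of 16S, including the first 300 bases. Expect at least 99.8% identity to the type strain, since sister species can exceed 98%.
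3. Prepare aliquots only once a *groEL*, *recA* and *gyrB* tree places it within *S. moniliformis*, or average nucleotide identity clears 95–96%.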